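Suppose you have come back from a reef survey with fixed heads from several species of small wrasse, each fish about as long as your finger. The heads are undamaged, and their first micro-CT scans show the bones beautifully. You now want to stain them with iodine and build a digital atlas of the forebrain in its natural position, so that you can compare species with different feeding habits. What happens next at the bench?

You take out both lenses. Left in, they soak up iodine and filter the softer X-rays from the beam. This hardening can throw a dark band between the eyes, across the very tissue you want. Your first scans gave no warning because they contained no iodine, and calibrating against air and water won't repair a local shadow.

So keep the specimen wet, nick the edge of the cornea, snip the ligament and muscle that hold the lens, and ease it out. Don't tug, and leave the eye cup where it is, because the optic nerve ties it to the brain.

Should you open the skull too? At this size, you needn't. Stir the head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide, weight per volume, with fresh solution daily. Allow roughly four days, scanning at each change until even the slowest region stands out clearly.

The lens effect rests on limited observations, and we don't know its size, so examine the orbits in your own images.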